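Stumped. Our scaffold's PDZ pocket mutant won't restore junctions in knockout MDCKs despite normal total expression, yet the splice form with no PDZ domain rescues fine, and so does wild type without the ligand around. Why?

The mutant PDZ domain is probably doing something harmful. Your two rescues show that neither the domain nor that ligand is essential, so simple loss of that interaction doesn't explain the failure.

Most likely, the substitution destabilizes the domain, leaving the scaffold aggregated or mislocalized despite normal total levels. Next, it may lock the scaffold in a closed state, either directly or by blocking a second ligand that normally opens it. The splice form would escape that inhibition. Less likely, the altered pocket binds a new partner that holds it away from junctions.

Start by comparing all three proteins by imaging after a calcium switch and by blotting soluble and pellet fractions. Junctional protein can itself be Triton-insoluble, so read those together. Cytoplasmic clumps with extra pelleting suggest misfolding, which a thermal melt of the isolated domain can check. Soluble, diffuse protein favors a closed state, so test whether the PDZ binds the rest of the scaffold. Accumulation at another site would justify comparative IP mass spectrometry.

Meanwhile, make a gentler pocket mutant, confirming that it folds but doesn't bind, and delete the PDZ precisely from your full-length construct, since the splice form may differ elsewhere. If both rescue, retire the original allele. If only the deletion does, pursue autoinhibition and a second ligand.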